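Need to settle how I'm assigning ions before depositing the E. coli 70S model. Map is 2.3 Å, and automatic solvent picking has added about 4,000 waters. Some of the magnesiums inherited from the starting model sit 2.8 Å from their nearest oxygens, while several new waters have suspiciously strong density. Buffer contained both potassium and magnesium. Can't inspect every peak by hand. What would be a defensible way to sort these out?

I'd script a triage by coordination geometry, then inspect only the conflicts. A 2.8 Å contact is too long for direct magnesium coordination and suggests potassium or water.

1. Pool inherited ions and new waters, and refit their positions without metal distance restraints, which bias the test. Drop peaks unsupported in both half maps.
2. Assign magnesium where ligands are roughly octahedral at 2.0–2.2 Å. Strong, broad peaks about 4 Å from RNA atoms may be hexahydrated magnesium with unresolved waters.
3. Assign potassium where there are about six or more ligands at 2.6–3.2 Å, often including base carbonyls, with density stronger than nearby waters.
4. Keep waters with up to four sensible hydrogen bonds at 2.5–3.4 Å. Contact with amino donors argues against a cation.
5. Refine with appropriate restraints, then run CheckMyMetal and MolProbity. Inspect outliers, functional sites and a random sample from each class.

Normalise peak heights locally and use them only as supporting evidence, since cryo-EM density also depends on charge, occupancy and mobility. Cross-check conserved sites against the potassium ions located by long-wavelength anomalous diffraction in Thermus 70S (Rozov and colleagues, 2019).

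Leave ambiguous peaks unmodelled or deposit them as UNX, and state your cutoffs in the methods.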